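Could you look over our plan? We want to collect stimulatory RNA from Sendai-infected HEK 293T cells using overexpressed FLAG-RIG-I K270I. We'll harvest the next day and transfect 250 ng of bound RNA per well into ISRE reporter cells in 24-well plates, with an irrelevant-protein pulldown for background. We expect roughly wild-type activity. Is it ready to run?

Altering a binder's ATP site makes me ask whether unwanted partners will now use up its capacity. Newcomers to a limited space can displace what you wanted there, as enzymes anchored together on yeast fat droplets probably displace one another.

For that to spoil your pulldown, RIG-I would have to become stuck on host RNA. This probably happens with E373Q, which binds ATP but cannot hydrolyse it, and whose recovered RNA is essentially inactive, far beyond any effect of dilution.

Your variant, K270I, is defective in ATP binding. Although it cannot signal, in this system it recovers RNA about as stimulatory as wild type does, and your reporter cells supply their own working sensor. Your expectation is sound, so go ahead with the dose and control you have chosen.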